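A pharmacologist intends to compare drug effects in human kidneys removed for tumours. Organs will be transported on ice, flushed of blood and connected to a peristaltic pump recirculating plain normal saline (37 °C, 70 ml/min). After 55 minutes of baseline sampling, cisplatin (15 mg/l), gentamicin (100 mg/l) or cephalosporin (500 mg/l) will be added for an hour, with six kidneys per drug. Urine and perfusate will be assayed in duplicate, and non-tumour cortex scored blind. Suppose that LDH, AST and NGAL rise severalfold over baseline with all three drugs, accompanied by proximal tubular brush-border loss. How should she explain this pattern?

Let's first draw what happens to a kidney in this circuit with no drug added. It has already been through surgical ischaemia and cold transport, and we now warm it to 37 °C, restoring its metabolic demand. Saline provides no oxygen carrier, fuel, buffer or colloid. Equilibrated with air, it holds roughly 0.5 ml of oxygen per 100 ml, so 70 ml/min delivers about 0.35 ml/min, against the several ml/min a working kidney uses. Reduced filtration lowers demand, but is unlikely to close that gap. Proximal tubules depend heavily on oxidative metabolism, and within tens of minutes of warm hypoxia they shed brush border and begin leaking enzymes. Over 115 minutes, we should expect enough damage to explain the whole pattern.

Next we draw the return loop. Whatever leaks into the perfusate stays there, so even constant release makes the concentration at 115 minutes about twice that at 55 minutes, and about four times the baseline average. Worsening injury steepens that rise. Since the drug period always comes second, each kidney's baseline cannot separate drug from time, and blind scoring cannot tell us what caused the lesion.

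Could the drugs themselves be responsible? They might contribute, but cisplatin and gentamicin generally need uptake and many hours to days to produce overt injury, and cephalosporins vary widely in toxicity. Similar damage from all three within an hour points towards what the kidneys shared.

She should therefore explain the pattern as most likely ischaemic and perfusion injury, amplified by marker accumulation, and we would expect drug-free kidneys to look much the same. It cannot establish or rank drug toxicity. To do that, we need vehicle-only kidneys perfused for the same duration, biopsies before dosing, and release rates in place of concentrations. We also need an oxygenated, buffered perfusate with nutrients, albumin and preferably red cells, keeping the controls stable long enough for drug effects to emerge.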